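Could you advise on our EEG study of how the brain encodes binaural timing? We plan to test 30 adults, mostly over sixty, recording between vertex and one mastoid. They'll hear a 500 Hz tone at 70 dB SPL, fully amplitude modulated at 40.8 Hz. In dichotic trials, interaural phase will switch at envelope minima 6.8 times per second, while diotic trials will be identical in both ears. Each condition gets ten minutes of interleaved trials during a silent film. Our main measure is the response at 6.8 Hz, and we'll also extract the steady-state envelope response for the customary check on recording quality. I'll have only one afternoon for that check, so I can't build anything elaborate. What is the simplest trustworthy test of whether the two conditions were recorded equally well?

My first instinct is to compare the 40.8 Hz envelope response between conditions, since both have the same envelope. That works provided the manipulation leaves that frequency alone, so I need to see whether it does.

Here 6 × 6.8 = 40.8, which puts the envelope response exactly on the sixth harmonic of the switching rate. The response to each switch is unlikely to be sinusoidal, so its harmonic could add to or subtract from the envelope response in dichotic trials only. An interaural phase change can also briefly disrupt the ongoing 40 Hz response. Switching at envelope minima avoids clicks, but prevents neither neural effect. Unequal amplitudes could therefore come from equally good recordings, and a signal-to-noise ratio at 40.8 Hz inherits the problem.

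I worry less about age, hearing loss and the single mastoid, because each listener supplies both conditions through the same electrodes. Interleaving should balance drowsiness and impedance drift. What remains is movement or muscle noise and the amount of data retained, and residual noise in the average captures both.

So I would compare noise floors. For each participant and condition, I would take the spectrum of the average already made for the main analysis, with identical rejection rules and epochs containing whole switching cycles. I would average power over about ten bins on each side of 6.8 Hz, omitting the response bin and any multiples of 3.4 Hz, the full back-and-forth rate. Then I would report the paired difference in decibels with its confidence interval, against a tolerance chosen beforehand, perhaps 1.5 dB. The diotic 40.8 Hz response can still confirm that each listener produced an auditory signal.

I am fairly confident the noise floors will match. The envelope amplitudes may well differ, and I would not count that against the recordings.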